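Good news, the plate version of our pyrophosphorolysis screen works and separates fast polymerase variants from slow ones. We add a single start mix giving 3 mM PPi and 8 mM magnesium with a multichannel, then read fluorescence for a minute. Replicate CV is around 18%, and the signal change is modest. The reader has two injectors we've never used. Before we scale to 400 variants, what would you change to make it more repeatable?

I'd split the start mix first. A concentrate giving 3 mM PPi and 8 mM magnesium probably exceeds the solubility limit of roughly 5 mM PPi and can start precipitating in about 30 seconds, so later wells get less. Put magnesium in the wells with enzyme and DNA, and inject PPi alone. If the enzyme degrades DNA while waiting, deliver magnesium from the second injector.

Injecting and reading each well in turn also removes multichannel timing error. Prime thoroughly, inject 10 to 20% of the final volume, equilibrate the temperature, and fit rates after normalizing to each well's baseline.

Compare old and new methods on one plate of a single variant, aiming for a CV under 10%. If the signal still limits you, raise the labeled substrate or flash count. Include wild-type and no-PPi wells on every screening plate.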